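In mice accustomed to handling, an unfamiliar intraperitoneal injection, even of saline, raises water drinking in a short two-bottle sucrose test. Expect water intake to climb from almost nothing to roughly half a milliliter in two hours, while sucrose intake changes little. Preference therefore falls, which can mimic anhedonia or obscure a drug effect. Handling and restraint practice do not prevent this, so your best bet is to habituate with daily vehicle injections.

Preference equals 100 × sucrose / (sucrose + water). For illustration, with sucrose fixed at 2 mL, raising water from 0.05 to 0.5 mL costs nearly 20 percentage points.

Injection stress is the likely reason. With alternate-day injections, expect water to rise on injection days and settle between them. With daily injections afterward, expect it to return to baseline. This is not a like-for-like comparison, because the later injections also bring more accumulated experience. Daily spacing is therefore workable, but not shown to be better.

The effect holds for single-housed male C57BL/6JRj mice given 10 mL/kg immediately before a two-hour, dark-phase choice between 10% sucrose and water. Do not expect it with 20% ethanol versus water, or with water alone in previously injected mice, so the usual preparation is reasonable there. Differences in the animals, their baseline drinking or their injection history could explain that contrast as well as the test itself.

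Check before skipping habituation with females, other strains, group housing, other vehicles or volumes, weaker sucrose, longer sessions or longer delays after injection. Once drinking is stable, give half the mice vehicle and leave half uninjected on the same day, and if water does not rise, extended habituation is probably unnecessary.

Allow about two weeks for habituation.

1. Record three or four stable, uninjected sessions, measuring water and sucrose separately. Subtract drip measured in an empty cage, watching for negative volumes after correction.
2. Inject vehicle immediately before sessions on consecutive days, continuing up to the drug day.
3. Judge readiness by water intake on injected days, because steady sucrose intake and normal rest days do not show habituation. Try three consecutive sessions within the uninjected range as a rule of thumb, and keep going if water stays high.
4. Use the final vehicle sessions as the baseline, and include a concurrent vehicle group on the drug day.
5. Analyze both volumes before interpreting preference. Lower preference with unchanged sucrose intake does not establish reduced reward. If water rises in every group, including vehicle, habituate further and retest.

By default, inject vehicle daily until water intake returns to baseline, then test the drug against vehicle and report both volumes alongside preference.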